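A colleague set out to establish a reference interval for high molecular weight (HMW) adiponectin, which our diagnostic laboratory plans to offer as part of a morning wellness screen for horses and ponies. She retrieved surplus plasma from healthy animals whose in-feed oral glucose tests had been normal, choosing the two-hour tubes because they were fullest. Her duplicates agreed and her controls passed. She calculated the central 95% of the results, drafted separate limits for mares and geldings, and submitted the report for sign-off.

The assay work looks sound, but these limits cannot be used for resting patients. An in-feed glucose test typically lifts HMW adiponectin by around 20–50% in two hours, although total adiponectin hardly changes. Limits built from post-test plasma may sit too high and make healthy resting animals look deficient.

Normal insulin results offer no assurance, because insulin status does not appear to predict the increase. Uniform timing does not protect the comparison between sexes either, since mares tend to rise more than geldings. Ponies and lighter animals also tend to rise more.

I recommend rebuilding the interval as follows.

1. Check the submission records to establish when every stored tube was drawn relative to feeding.
2. Select plasma taken before the glucose meal, after at least three hours without hay or concentrates. This is the change that matters most.
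3. Where none survives, collect a new resting sample on another day. Do not substitute blood taken later on the test day, because the duration of the increase is unknown.
4. Measure HMW adiponectin in those samples, using the same tubes for any HMW-to-total ratio.
5. Recalculate the limits and reconsider whether the sexes need separate intervals.
6. For animals with both tubes from one day, calculate the two-hour concentration minus the pre-meal concentration. Run a Wilcoxon signed-rank test and report the median difference to show how much the choice of tube mattered.
7. Print the same feed withdrawal instructions on the submission form, and ask vets to draw this sample before any test meal.

Scaling the draft limits down by a fixed amount would be unreliable, because the increase varies widely and roughly one animal in three shows none. If resting plasma cannot be obtained, label the present figures as post-test values and keep them out of the wellness screen.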